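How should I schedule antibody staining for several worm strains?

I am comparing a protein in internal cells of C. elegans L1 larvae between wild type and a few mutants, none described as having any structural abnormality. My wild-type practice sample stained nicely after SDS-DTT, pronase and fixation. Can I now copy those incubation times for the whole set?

Copy everything except the pronase time. Even without known cuticle defects, strains differ: 7 minutes suits some, others want 15–30, and occasionally 30 is insufficient. Your wild-type time could leave a mutant impermeable, which looks just like missing protein, or break it apart. Instead, view 1–2 µL from each tube every few minutes, and stop that tube with serum-containing L-15 when worm pieces and single cells begin increasing. Don't interpret blank staining from worms that never opened. These times are informal observations from one lab, so try each strain beforehand.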